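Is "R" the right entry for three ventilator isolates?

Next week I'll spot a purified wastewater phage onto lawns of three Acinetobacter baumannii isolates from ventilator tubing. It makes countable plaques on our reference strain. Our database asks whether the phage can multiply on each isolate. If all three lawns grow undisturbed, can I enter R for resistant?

Best answer: Not yet. Some A. baumannii phages multiply in broth on isolates whose lawns they never mark, so give yours that opportunity.

For each isolate, prepare three tubes containing 6 ml LB, 60 µl overnight culture and phage at 10^4 plaque-forming units (PFU)/ml. Run phage alone, each isolate alone, and phage with your reference strain alongside. Shake at 37°C and 180 rpm for three days, diluting 1:100 into fresh LB daily. Treat the final samples with chloroform (filter instead if it harms your phage), then count plaques on the reference strain.

The two dilutions leave about 1 PFU/ml at most unless new phage is made. Counts far above both that and the phage-only tube show replication, provided the isolate alone yields no plaques. Whether the phage holds back growth needs its own measurement.

Comment: How much can I trust this, and what if I get nothing back?

Reply: It uncovers missed hosts with several phages and clinical A. baumannii isolates, though plenty of pairs remain negative. If nothing comes back, look at the reference-strain tube. If that failed too, fix the assay and rerun it. If the phage thrived there, enter "no infection detected".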